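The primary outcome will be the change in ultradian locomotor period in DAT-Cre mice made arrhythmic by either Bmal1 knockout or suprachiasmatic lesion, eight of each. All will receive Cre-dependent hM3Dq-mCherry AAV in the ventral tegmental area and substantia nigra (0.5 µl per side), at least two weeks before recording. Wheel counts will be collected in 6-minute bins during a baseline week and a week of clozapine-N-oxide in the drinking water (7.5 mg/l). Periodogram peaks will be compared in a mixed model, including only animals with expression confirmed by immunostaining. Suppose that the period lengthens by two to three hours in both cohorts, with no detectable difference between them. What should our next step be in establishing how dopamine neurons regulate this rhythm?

If the conclusion proved wrong despite good immunostaining, the likeliest culprit would be drug delivery, since staining shows where the receptor is but not what the drug did or when.

Clozapine-N-oxide converts partly to clozapine, which could affect both cohorts independently of hM3Dq. However, a 25 g mouse drinking roughly 4 ml daily receives only about 1.2 mg/kg, spread across the day. The resulting clozapine would have to lengthen the period by hours, and substantial dopamine receptor blockade would be expected to oppose dopaminergic activation. This explanation is unlikely.

Mice also drink mainly while active, so dosing follows the rhythm being measured. Each bout could deliver stimulation that prolongs it and delays the next. Some fluctuation in exposure is likely, although receptor effects lasting hours should smooth it. Even then, dopamine neuron activation would be causing the lengthening. What remains open is whether it retunes an oscillator or extends individual bouts.

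The likeliest reading is therefore that activating these neurons lengthens the ultradian period without requiring Bmal1 or the suprachiasmatic nucleus, although eight mice per cohort cannot establish identical effects. The next step is to target the ventral tegmental area and substantia nigra separately while recording striatal dopamine alongside activity. Constant drug delivery by minipump and an mCherry-only group would cover both concerns within that experiment. Lengthening under constant delivery, with dopamine cycles slowing in step, would support tonic control of period and identify the population responsible. Timed brief stimulation could then test whether those neurons reset the rhythm's phase.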